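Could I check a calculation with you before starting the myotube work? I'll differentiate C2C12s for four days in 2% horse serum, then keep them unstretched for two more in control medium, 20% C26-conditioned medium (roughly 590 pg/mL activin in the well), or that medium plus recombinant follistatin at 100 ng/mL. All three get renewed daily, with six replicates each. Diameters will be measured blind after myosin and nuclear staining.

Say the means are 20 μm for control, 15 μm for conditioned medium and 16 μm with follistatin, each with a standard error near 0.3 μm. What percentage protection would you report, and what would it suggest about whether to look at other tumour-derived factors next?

The conditioned medium costs 5 μm and follistatin restores 1 μm, but interpreting that depends on whether activin escapes capture. Your activin is roughly 23 pM and follistatin roughly 3 nM. Allowing two follistatins per activin dimer, that is about a sixtyfold excess of a very tight binder. Some will stick to plastic, bind cell-surface heparan sulfate or be occupied by related ligands, but well over 90% would have to disappear between daily renewals to matter. Failed neutralisation is therefore unlikely.

Follistatin also captures myostatin made by the myotubes, so part of the recovered micrometre could be independent of tumour activin. That would make activin's contribution smaller and strengthen the case for looking elsewhere.

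I would report (16 − 15)/(20 − 15), or 20% protection, with a propagated standard error of about 8 percentage points and a rough 95% interval of 3 to 37%. Most of the diameter deficit persists despite ample follistatin, so examining other tumour-derived factors is a sensible next step, with LIF and IL-6 as natural first candidates.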